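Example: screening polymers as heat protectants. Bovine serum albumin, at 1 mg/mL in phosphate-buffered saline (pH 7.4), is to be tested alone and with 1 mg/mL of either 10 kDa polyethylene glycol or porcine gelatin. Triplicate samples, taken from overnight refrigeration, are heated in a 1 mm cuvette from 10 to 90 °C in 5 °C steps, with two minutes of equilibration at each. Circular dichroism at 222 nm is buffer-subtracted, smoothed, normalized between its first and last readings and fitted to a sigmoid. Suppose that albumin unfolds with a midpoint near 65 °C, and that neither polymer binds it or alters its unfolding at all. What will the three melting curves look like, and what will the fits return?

I start with what contributes at 222 nm. Albumin's helices give a strong negative signal that weakens on unfolding. Polyethylene glycol is achiral and contributes essentially nothing. Gelatin, however, is a polypeptide present at the same mass concentration as albumin, and subtracting buffer leaves its signal in.

A constant contribution would vanish on normalization, so I need to know whether it changes. Overnight refrigeration lets gelatin partly refold into collagen-like triple helices, even when too dilute to gel. These contribute positively near 222 nm and melt at roughly 20 to 35 °C, making the total signal more negative, opposite to albumin's change.

Is that large enough to matter? As rough estimates, albumin's unfolding changes the signal by 80 to 100 millidegrees in this cuvette, while gelatin's melting could contribute 15 to 35 the other way, depending on refolding. Smoothing will not remove that. Because the first reading contains folded gelatin and the last does not, normalization builds it into the scale. If gelatin's change is 30% of albumin's, the normalized curve reaches one half only when albumin is 65% through its transition.

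I therefore expect albumin alone and albumin with polyethylene glycol to give overlapping sigmoids with midpoints near 65 °C. The gelatin curve will first dip below zero, bottoming out around 35 to 45 °C, and then climb to one. A single sigmoid will fit it poorly and will probably return a steeper transition with a midpoint a few degrees too high, mimicking protection. The shift will be smaller if the plateaus float, and sloping baselines could distort it differently. I would run gelatin alone with the same refrigeration and heating history and subtract it at each temperature before normalizing. All three fits should then return about 65 °C.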